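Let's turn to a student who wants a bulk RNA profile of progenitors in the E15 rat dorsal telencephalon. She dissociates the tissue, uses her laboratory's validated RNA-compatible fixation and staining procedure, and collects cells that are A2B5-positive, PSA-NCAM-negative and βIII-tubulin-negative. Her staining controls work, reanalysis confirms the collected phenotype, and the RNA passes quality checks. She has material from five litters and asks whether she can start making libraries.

Look at the third marker in her gate. She has collected cells that lack βIII-tubulin, and that settles the question of neuronal carryover.

When would we worry? We would worry if she had used only the two surface markers. In this tissue, nearly four out of five cells selected that way are postmitotic neurons, and sorting harder on the same pair keeps them all. With live cells, we would then spend about a week growing them in defined medium with bFGF on fibronectin and laminin, passaging twice, so that the neurons died or were washed away.

But her tubes already exclude those neurons, and her controls show that the stain worked. She has no reason to start again with live cultures, which might shift expression away from the embryonic state she wants.

So yes, she should make the libraries. She uses a kit suited to fixed material, keeps each litter as one replicate, processes the samples together, and analyzes the counts in the ordinary way. In her report, she defines the population by all three markers.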